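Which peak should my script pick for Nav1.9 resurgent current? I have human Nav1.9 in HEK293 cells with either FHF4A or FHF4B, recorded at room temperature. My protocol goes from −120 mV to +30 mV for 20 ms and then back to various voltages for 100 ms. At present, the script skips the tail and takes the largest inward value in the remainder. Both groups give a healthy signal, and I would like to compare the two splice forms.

FHF-mediated resurgent current in Nav1.9 is fast, peaking roughly 2 ms into repolarization, while the current that creeps up over tens of milliseconds appears even without an FHF. Your script can pick up that later current, which probably explains the FHF4B signal.

Treat FHF4B as your negative control. Overlay normalized traces near −85 mV and look for an early hump unique to FHF4A. Restrict the search to a fixed interval between the decay of the FHF4B tails and the onset of the slow rise. You can begin at 4 ms, at a cost of around 20% of the peak at −70 mV, or sooner if the tails permit.

Divide the largest leak-subtracted inward value there by the transient peak near −30 mV and multiply by 100. Don't zero the trace on its final level, because the late growth would be deducted from real resurgence.

Check with a 1 s step that the hump disappears and the slow part remains. Give the slow part its own plot, labeled as probable window current.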